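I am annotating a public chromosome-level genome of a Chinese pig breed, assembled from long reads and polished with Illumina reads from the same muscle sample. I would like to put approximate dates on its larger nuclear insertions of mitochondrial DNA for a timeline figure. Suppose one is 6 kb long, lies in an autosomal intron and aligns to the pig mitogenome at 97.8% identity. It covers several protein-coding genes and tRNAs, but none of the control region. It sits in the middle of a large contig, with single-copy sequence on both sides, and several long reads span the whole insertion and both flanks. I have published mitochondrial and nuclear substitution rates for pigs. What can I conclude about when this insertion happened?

A 2.2% difference over 6 kb is about 130 sites, enough for reasonable counting precision. The spanning reads and single-copy flanks make a misassembled piece of mitochondrial DNA very unlikely, and lacking the control region spares me the worst saturation. So I accept that the insertion is real. Those reads establish its structure, though, and the date depends on its individual bases.

Those bases were polished with short reads from muscle. Ordinarily more depth improves a consensus until accuracy levels off, but here the benefit can reverse. Muscle carries hundreds to thousands of mitochondrial genomes per nuclear genome, so even a small misplaced fraction could outvote the true nuclear reads.

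Would they map here? A very old insertion would be too divergent to attract them, and a brand new one would have nothing to overwrite. At a few percent divergence, a 150-base read has only a handful of mismatches and aligns readily. A much shorter insertion would be protected by read pairs anchored in its flanks, but most of 6 kb is beyond their reach. Including the mitogenome in the polishing reference would divert most such reads, but I don't know that this was done.

The remaining differences don't prove that it escaped. Overwriting can be patchy, and this animal's mitochondria may themselves differ from the reference. The likely bias is towards modern mitochondrial sequence, making the insertion look too young. Choosing between rates cannot repair that, although it matters afterwards, since most divergence should accumulate on the faster mitochondrial branch.

I would not put a date from 97.8% on the timeline. I would rebuild the insertion's consensus using only long reads anchored in its nuclear flanks, checking residual error against those flanks, then date its branch point among pig and related mitogenomes, allowing separate nuclear and mitochondrial rates. I am confident that the present figure is unsafe to use, but whether polishing actually altered it remains an open risk.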